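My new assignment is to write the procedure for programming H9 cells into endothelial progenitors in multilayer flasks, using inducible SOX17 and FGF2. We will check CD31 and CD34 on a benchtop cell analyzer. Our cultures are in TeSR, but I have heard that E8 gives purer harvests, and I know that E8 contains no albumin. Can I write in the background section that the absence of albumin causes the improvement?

No, that sentence would claim too much. I can say outright that H9 cells grown in E8 become about 90% CD31+CD34+ with SOX17 and FGF2, and that TeSR-grown cells convert less efficiently. But changing the medium changes several ingredients at once. Albumin is one suspect, and another ingredient could instead be affecting the condition the cells start in or how easily SOX17 comes on.

My wording will be: "Maintenance in E8 improves endothelial conversion of H9 cells relative to TeSR, possibly through the absence of albumin or other differences between the media."

This affects the procedure too. If I specified any albumin-free medium, I would be building on a guess. If I specified only the induction, people would start from TeSR and lose purity, however large their flasks. I need to name E8.

The steps will run like this.

1. Expand H9 cells in E8 for multiple passages. I'll put three as a working figure that can be revised.
2. At 10% confluence, begin day 0 with Advanced DMEM/F12 containing 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid.
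3. Feed daily, using 1 μg/mL doxycycline for days 0–3 and 5 μg/mL for days 3–5.
4. On day 2, lift the cells with Accutase for 5 minutes at 37°C. Seed iMatrix-511-coated flasks at 18,000 cells/cm² with 5 μM Y-27632.
5. From then to harvest, include 25 ng/mL FGF2. E8 adaptation does not remove this requirement, and VEGF or EGF will not do instead.
6. Sample companion flasks on days 5 and 8 and choose the harvest by joint CD31/CD34 staining. CD34 and VE-cadherin alone can conceal incomplete conversion.
7. If purity disappoints, examine SOX17 induction, the replating and the FGF2.

I'll make E8 a requirement and mention albumin only as a candidate explanation.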